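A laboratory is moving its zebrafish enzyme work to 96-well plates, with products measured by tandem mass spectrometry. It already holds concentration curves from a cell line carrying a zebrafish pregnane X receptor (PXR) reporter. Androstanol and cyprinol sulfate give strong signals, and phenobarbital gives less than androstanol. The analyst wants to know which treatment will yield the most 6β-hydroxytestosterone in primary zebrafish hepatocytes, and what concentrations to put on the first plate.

A forecast copied from the reporter would put androstanol first, yet phenobarbital can be expected to give about twice its activity, even though fish lack the constitutive androstane receptor. Cyprinol sulfate may barely exceed vehicle. Hepatocytes may clear steroids and bile salts faster than reporter cells do, and changing the detector would not alter that. The explanation is untested, and the expected order rests on limited evidence.

Use the reporter to locate the active concentrations, then measure the maxima in hepatocytes. Bracket 20 μM for androstanol and take phenobarbital to about 3 mM, checking viability. Its half-maximal concentration (EC50) is near 1 mM, so a plate ending at 100 μM misses most of its effect.

After 48 hours, assay 6β-hydroxylation per milligram of protein, separating the hydroxytestosterone isomers chromatographically because they share a mass. Fit activity = baseline + (maximum − baseline) × C^n/(EC50^n + C^n), where C is concentration and n is the Hill slope. Compare potency and maximum separately. If a strong reporter agonist disappoints, measure how much remains in the medium.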